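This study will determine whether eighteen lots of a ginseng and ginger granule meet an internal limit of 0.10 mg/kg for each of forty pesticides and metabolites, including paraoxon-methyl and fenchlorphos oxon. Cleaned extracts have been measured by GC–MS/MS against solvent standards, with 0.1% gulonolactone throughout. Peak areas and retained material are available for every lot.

These two oxons can read about half their true level, possibly because gulonolactone suppresses them in matrix while helping other analytes. Lots with either above roughly 0.05 mg/kg will therefore be held. Because supporting evidence is limited, we will compare triplicate pre-extraction and post-cleanup spikes with solvent standards, with and without protectant. Each analyte's blank-subtracted pre-extraction response must be 70–120% of the solvent response, with RSD at most 20%. Failing analytes will be requantified by standard addition, verified with an independent spike at the limit, before any lot passes.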